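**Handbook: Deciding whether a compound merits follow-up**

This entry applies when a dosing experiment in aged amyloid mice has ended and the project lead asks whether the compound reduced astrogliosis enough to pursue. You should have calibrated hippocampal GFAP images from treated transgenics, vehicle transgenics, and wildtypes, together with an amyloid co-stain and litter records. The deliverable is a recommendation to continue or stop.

GFAP signal in these images comes from dense astrocyte clusters around plaques and from scattered cells, which may lose GFAP. Whole-hippocampus coverage can therefore be below wildtype in diseased animals, and a decrease after dosing need not mean benefit.

1. Choose seven or eight matched sections per mouse. Outline the hippocampus, dentate gyrus, cornu ammonis, and stratum lacunosum-moleculare, because regions can change in opposite directions.
2. Threshold all 8-bit images at one value, so that positive area means the same thing throughout.
3. Filter that same mask by size. This is the essential step, because it isolates the focal response. In ImageJ's Analyze Particles, start with 1400–Infinity µm², circularity 0–1, and Show set to Masks. Skip watershed, which splits clusters, and hole filling, which inflates them.
4. Settle the cutoff on pilot images before comparing groups, since it comes from 40 µm sections at 10×. Overlays should show clusters kept and most lone cells removed. Touching normal cells may pass, but extensive wildtype networks call for revised settings.
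5. Pool sections within each mouse and region, because the animal is the replicate. Total coverage is 100 × Σ positive area / Σ region area. Clustered coverage is 100 × Σ retained area / Σ region area.
6. Compare groups on both, accounting for litter and multiple comparisons. Repeat with nearby settings to see whether the decision holds.
7. Confirm that clusters sit at amyloid deposits. If dosing changed plaque burden, also examine clustered coverage divided by plaque load in plaque-bearing mice. Show both components, since the denominator alone can move the ratio.
8. Base the recommendation on both measures by subregion. Lower clustered coverage than vehicle supports reduced focal gliosis. Evidence for totals below wildtype is thin, and most labs find increases, so check the direction in your own controls.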